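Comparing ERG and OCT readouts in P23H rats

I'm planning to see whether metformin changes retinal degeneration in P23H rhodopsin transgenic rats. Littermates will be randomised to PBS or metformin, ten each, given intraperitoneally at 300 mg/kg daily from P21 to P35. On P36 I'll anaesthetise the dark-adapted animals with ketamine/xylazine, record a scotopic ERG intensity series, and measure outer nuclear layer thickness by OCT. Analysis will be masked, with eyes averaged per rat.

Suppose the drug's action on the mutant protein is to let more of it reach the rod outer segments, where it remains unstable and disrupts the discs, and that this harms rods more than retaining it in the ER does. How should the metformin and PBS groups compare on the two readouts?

Your two readouts report on different parts of the proposed damage. Disrupted discs should reduce the photocurrent of surviving rods, while extra rod death should both reduce the ERG further and thin the outer nuclear layer. The PBS rats will also be degenerating, so you are looking for additional loss.

The groups do differ in more than rhodopsin trafficking, since only one receives a high dose of a metabolic drug. Could that injure the retina by itself? To explain the result, it would have to kill an appreciable fraction of rods within two weeks. Although 300 mg/kg is substantial, it is within the range used in rodents, and metformin is not a recognised photoreceptor toxin. I think this is unlikely, and it would add to the predicted difference anyway. Treated and untreated wild-type rats would help you attribute the harm to the mutant protein, but you don't need them to establish its direction.

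I also wondered whether the anaesthetic's effects would cancel between groups. Ketamine/xylazine raises blood glucose, which can influence the ERG, and metformin might blunt that rise. However, with recording about a day after the last dose, most circulating drug will have cleared. Any remaining effect should be modest in animals kept warm, and it would not account for a thinner nuclear layer.

Under your supposition, the metformin group should have smaller scotopic a-waves and b-waves and a thinner outer nuclear layer than the PBS group. The a-wave difference should be clearest with bright flashes, with the b-wave falling as rod input to bipolar cells declines. The proportional ERG loss may exceed the thinning, because damaged rods still contribute nuclei. Better delivery of rhodopsin would therefore show up as faster degeneration on both readouts.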